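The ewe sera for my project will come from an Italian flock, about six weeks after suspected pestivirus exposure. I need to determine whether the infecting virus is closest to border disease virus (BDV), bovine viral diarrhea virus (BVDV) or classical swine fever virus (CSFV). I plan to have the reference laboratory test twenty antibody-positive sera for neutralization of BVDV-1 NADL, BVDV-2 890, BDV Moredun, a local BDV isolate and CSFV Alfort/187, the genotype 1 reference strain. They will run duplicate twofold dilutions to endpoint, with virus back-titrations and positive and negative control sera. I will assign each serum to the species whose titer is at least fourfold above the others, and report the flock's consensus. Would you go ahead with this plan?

Six weeks should be long enough for useful titers. Neutralizing antibodies appear about two to three weeks after pestivirus infection, and you are selecting positive sera. Titers may still be rising, but each comparison is made within one serum, so that should have little effect on the ranking.

Assay scatter is also tolerable. Duplicate endpoints usually repeat within one twofold step, while your threshold is two steps. An occasional serum could cross it by chance, but most of twenty will not do so in the same direction, and back-titration will catch unequal virus doses.

The choice of strains has a larger effect. Neutralization depends mainly on the variable E2 protein, and titers against different genotypes of one species can differ fourfold to tenfold or more. That equals or exceeds your whole decision margin. Suppose a serum would give 1,280 against a genotype 2 CSFV, but eightfold less, 160, against Alfort/187. If it gives 320 against your local BDV, you would call it unresolved, and at 640 you would call it BDV, although its highest titer was against a CSFV you never tested. Since the ewes probably met the same virus, all twenty would share that error, and the consensus would look convincing.

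Would that matter in sheep, where BDV is the usual answer? In Italy it could, because the small ruminant pestiviruses there are diverse and include an ovine virus genetically and antigenically close to CSFV. Your panel gives BDV two chances to match and CSFV only one. Even a clear CSFV result would show antigenic relatedness without proving swine fever.

I would go ahead only with a broader panel, asking the laboratory to add CSFV from other genotypes, at least a genotype 2 strain such as Diepholz. Also treat the assignment as provisional until you have attempted pan-pestivirus RT-PCR and sequencing on aborted fetuses or weak lambs. I cannot say that your flock has an unusual virus, but I am fairly sure the present panel could misclassify one.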